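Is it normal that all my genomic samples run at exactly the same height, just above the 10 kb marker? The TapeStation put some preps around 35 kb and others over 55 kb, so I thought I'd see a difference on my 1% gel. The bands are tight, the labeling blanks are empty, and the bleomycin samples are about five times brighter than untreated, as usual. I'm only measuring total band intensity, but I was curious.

Yes, that's normal. A standard 1% gel stops separating DNA by size at roughly 20 kb. Longer molecules snake through the pores end first at nearly the same speed, so your 35 kb and 55 kb preps pile into one tight band just above the 10 kb marker, called the compression zone.

For total intensity this is helpful, because nearly all the DNA sits in one easily boxed band. With empty blanks and your usual fivefold bleomycin response, I'd carry on as you are, normalizing to total DNA in each band.

If you ever want to see the size difference on a gel, pulsed-field electrophoresis would show it, but your TapeStation already tells you enough for this assay.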